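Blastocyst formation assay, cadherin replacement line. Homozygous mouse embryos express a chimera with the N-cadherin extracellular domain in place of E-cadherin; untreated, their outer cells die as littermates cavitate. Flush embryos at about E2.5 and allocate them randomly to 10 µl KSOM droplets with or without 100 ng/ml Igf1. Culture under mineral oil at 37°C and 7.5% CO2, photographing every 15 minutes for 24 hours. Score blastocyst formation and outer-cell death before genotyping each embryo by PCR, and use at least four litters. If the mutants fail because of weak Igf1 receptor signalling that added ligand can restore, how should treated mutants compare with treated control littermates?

The added Igf1 starts at about 13 nM, or 1 ng per droplet. Some could stick to plastic or the oil interface, but it will not dissolve appreciably in oil, standard KSOM contains albumin that limits adsorption, and a few embryos consume very little. Roughly nine-tenths would have to disappear to bring it near the receptor's nanomolar affinity, which is unlikely. The small protein crosses the zona readily and is present before the outer cells seal, so it should reach its receptors.

The resulting survival signal must then become a visible outcome. Outer cells have to stay alive, maintain junctions and pump fluid. The chimera retains a cadherin adhesive domain and catenin-binding tail, so if weak signalling is the limiting defect, surviving cells should be able to hold a cavity. Scoring before PCR preserves the link to genotype, provided collapsed embryos are recovered along with healthy ones.

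What the final score leaves behind is everything after 24 hours, so postponed death could resemble rescue. However, untreated mutants die as their littermates cavitate, and that is the transition being filmed. A brief delay would appear as dying cells or collapse in the 15-minute frames, while a delay long enough to allow sustained expansion would itself be rescue of blastocyst formation. The window ends near E3.5, so slow litters may need extra hours, judged by their controls, but this does not change the prediction.

If the hypothesis is right, treated mutants should form expanding blastocysts at a frequency and time close to those of treated control littermates, with little outer-cell death, while untreated mutants still fail. Controls should change little with Igf1. That result would show rescue of blastocyst formation, while hatching and longer survival would require extended culture.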